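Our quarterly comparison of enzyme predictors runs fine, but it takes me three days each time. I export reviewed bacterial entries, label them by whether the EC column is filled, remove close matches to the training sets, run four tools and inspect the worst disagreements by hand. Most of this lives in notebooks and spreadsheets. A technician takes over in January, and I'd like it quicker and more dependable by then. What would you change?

I'd turn the notebooks into one scripted pipeline, and fix the labelling rule as you go. Even well-annotated entries can record catalysis outside the EC column, so you may be penalizing tools for finding real enzymes, then spending your review time rediscovering that. Have the script grade entries without EC numbers as enzyme (catalytic activity comment or catalytic GO term), likely enzyme (name or family only), nonenzyme (known noncatalytic function, no catalytic evidence) or uncertain. Screen for inhibitors, pseudoenzymes and noncatalytic subunits before trusting names, and read a sample of each grade once to check the rules. Report the fraction each tool flags per grade, and false positive rates on nonenzymes with and without the uncertain group, since clear nonenzymes may be easier. Report experimentally supported positives separately.

Use Snakemake to run the UniProt download, labelling, similarity filter, four predictors and report from one command and one configuration file. A Makefile or plain Python script is just as good if the technician knows it better. Give each tool a pinned environment or container, and save the raw download, release number and settings with every run. Cache predictions by sequence checksum and tool and database version, so that you only compute what has changed. Redo the similarity filter whenever a training set changes.

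For the manual review, replace the spreadsheets with one version-controlled file recording accession, decision, reason and date. The pipeline should show only new or changed disagreements, one per sequence cluster, with annotations and links alongside. Cap the list at about 30, and add ten random agreements to catch errors that all the tools share.

Make the run stop on duplicate accessions, missing predictions, unexpected row counts after joins or class sizes shifting by more than about 10%. You probably notice these by instinct, but a newcomer won't. Include a fixed panel of about 200 proteins too, which separates changes in the software from changes in the data.

Build it by reproducing last quarter's numbers with the old labels first, then report both labelling rules once so the trend stays interpretable. Allow a week or two, and aim for half a day of hands-on work per quarter. In December, have the technician run it from the README alone, and fix wherever they get stuck.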